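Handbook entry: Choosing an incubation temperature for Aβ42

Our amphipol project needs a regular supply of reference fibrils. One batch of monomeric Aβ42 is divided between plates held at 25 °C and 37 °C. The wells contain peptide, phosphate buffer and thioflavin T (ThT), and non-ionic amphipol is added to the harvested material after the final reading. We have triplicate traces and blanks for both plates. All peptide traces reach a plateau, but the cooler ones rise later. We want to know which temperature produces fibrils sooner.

The amphipol goes in after the last reading, so it cannot have affected these traces. Compare them in the usual way.

Trouble arises when the polymer is present during growth. Monomeric Aβ42 incubated with non-ionic amphipol can form abundant fibrils while ThT barely rises, possibly because polymer coats the fibrils and keeps dye out. Oligomers made in detergent and then trapped in the same polymer can stay fibril-free and read almost the same. Such mixtures need electron microscopy before anyone claims inhibition. These wells held no such additive, so proceed as follows.

1. Subtract the buffer and dye blank recorded at the matching temperature. This removes background that does not come from the peptide.

2. Inspect each trace for a stable baseline and plateau. Both are needed for scaling, and bubbles or evaporation can distort them.

3. Scale each trace as (signal − baseline) / (plateau − baseline). ThT brightness depends on temperature, so raw heights are a poor basis for comparing the plates.

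4. Find the time at which each scaled trace crosses 0.5, interpolating between neighboring readings. This half-time is the measure that answers the question.

5. Report the mean and spread of the half-times at each temperature, so that readers can weigh the difference against the scatter between wells. State that the wells came from one peptide batch, because batches can vary.

6. If the 37 °C half-times are clearly shorter, adopt that temperature and harvest once the plateau is reached. The timing comparison needs no extra imaging to rule out interference from the polymer.

Record when the amphipol was added, so that the next user can see that both growth and measurement took place without it.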